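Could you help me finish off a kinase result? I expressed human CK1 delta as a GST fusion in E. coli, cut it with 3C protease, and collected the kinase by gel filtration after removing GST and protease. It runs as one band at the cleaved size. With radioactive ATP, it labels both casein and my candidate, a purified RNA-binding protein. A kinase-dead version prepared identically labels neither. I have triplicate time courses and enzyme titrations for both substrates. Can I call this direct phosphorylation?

Yes, you can report direct phosphorylation in vitro. I would hesitate if the enzyme in your reactions still carried GST, because a fusion preparation can label a protein that the untagged kinase does not, even when the positive and kinase-dead controls behave perfectly. You removed the tag and protease before the assay, however, and your gel confirms cleavage. Your activity already comes from untagged enzyme, so you have no need for another construct or a tag comparison.

Go ahead with the ordinary analysis.

1. Quantify the candidate and casein bands from unsaturated exposures and subtract background.
2. Use your time courses and titrations to select points where labelling rises linearly with both time and enzyme.
3. Calculate each rate per mole of kinase, and give the candidate's rate relative to casein, with substrate concentrations and the spread among replicates.
4. Show the kinase-dead lanes beside the wild-type lanes.

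You can then write that purified CK1 delta directly phosphorylates the protein in vitro. Whether it does so in cells requires separate experiments.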